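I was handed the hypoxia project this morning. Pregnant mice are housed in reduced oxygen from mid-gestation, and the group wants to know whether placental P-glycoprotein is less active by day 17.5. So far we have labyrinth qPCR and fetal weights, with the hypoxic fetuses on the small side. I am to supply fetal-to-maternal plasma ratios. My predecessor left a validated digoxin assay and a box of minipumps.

The ready-made assay is tempting, but would digoxin ever meet the transporter? The pump lies where the two syncytial layers face each other, and a narrow molecule that crosses membranes poorly can probably go through their gap junctions instead. I could lose half the activity and see a rise below 20%.

I need something wide and lipophilic, so I will set up paclitaxel. Taking a knockout effect R of about 7 and remaining activity a of 0.5, R/[1 + a(R − 1)] predicts 1.75-fold.

I will start at 3 µg/h subcutaneously for 48 hours, verify the plateau, and validate down to 0.2 ng/mL.

Binding then becomes my concern. Fetal albumin climbs steeply at this age, and small fetuses might lag. I will run equilibrium dialysis on both plasmas from each oxygen group and scale the total ratios by fetal over maternal unbound fraction.

The junction explanation is still provisional, so I want an inhibitor arm to show that my readout responds, plus labyrinth MDR1A and MDR1B protein measurements.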